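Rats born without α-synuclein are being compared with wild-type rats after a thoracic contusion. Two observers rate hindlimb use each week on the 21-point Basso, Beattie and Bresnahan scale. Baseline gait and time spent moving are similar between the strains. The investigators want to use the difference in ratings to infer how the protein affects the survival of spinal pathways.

Stepping requires both surviving circuitry, C, and drive to that circuitry, D. Write the rating as S = f(C, D). A knockout could raise C yet lower D, if injury uncovers previously compensated dopamine weakness. Better preserved rats could then score worse while moving just as often. One rating cannot separate two unknowns.

Anatomy stays fixed over minutes, however, while a direct agonist supplies drive, d, without needing dopamine release. Therefore:

Δ = S(after) − S(before) = f(C, D + d) − f(C, D).

To measure Δ, rate both strains blind on days 7 and 14, inject the D1/D5 agonist SKF-81297 or randomized vehicle intraperitoneally, and rate again after 15 minutes. Estimate the interaction:

I = (Δdrug − Δvehicle) in knockouts − (Δdrug − Δvehicle) in controls.

A transient positive I, with 10-minute movement time unchanged, suggests underdriven circuits. Because f saturates, check controls with equally low ratings too.

Support is limited and comes from mice, so pilot the dose, taking their 0.1 to 2 mg/kg range as a guide. Plot recovery from undrugged ratings, and estimate C by counting axons and neurons.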